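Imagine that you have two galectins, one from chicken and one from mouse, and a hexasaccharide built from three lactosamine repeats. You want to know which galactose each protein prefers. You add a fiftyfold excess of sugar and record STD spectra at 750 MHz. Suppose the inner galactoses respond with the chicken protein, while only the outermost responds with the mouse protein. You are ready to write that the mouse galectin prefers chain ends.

Before you write that, lay each off-resonance spectrum, unfiltered, over the free sugar's spectrum from identical conditions. Are the inner galactoses still sharp? Exchange can smear out a binding residue so thoroughly that it gives no STD, and your percentages would then crown whatever remains.

If those signals broaden severely only when the mouse protein is present, give up its percentage map. Read broadening and STD together: inner and outer galactoses probably both participate. That is an inference, so see whether competing lactose sharpens the lines. Silence suggests no contact only when a residue stays sharp.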